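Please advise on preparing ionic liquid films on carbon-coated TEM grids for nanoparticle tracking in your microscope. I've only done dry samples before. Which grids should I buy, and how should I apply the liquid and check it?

I'd start with continuous carbon, about 10 to 20 nm thick, on 300 mesh copper, preferably without Formvar. Also get some holey carbon grids, which give freestanding liquid films with less background and less particle sticking. Use gold mesh if your liquid contains halides.

1. Confirm with the microscope's manager that ionic liquids are allowed, and which holder to use.
2. Dry the liquid overnight under vacuum at about 60 °C. A bistriflimide salt is a good starting choice.
3. Glow discharge the grids for 20 to 30 seconds just before use.
4. Dilute the liquid to about 1% in ethanol or acetonitrile, whichever your particles tolerate, and add the particles.
5. Apply 2 to 3 µL, blot from the edge, and pump for at least an hour. Make grids at 0.2% and 5% too.
6. Check under a light microscope, rejecting grids with flooded squares or liquid on the rim.
7. In the TEM, survey at low magnification for smooth, transparent patches, focus nearby, and record at low dose.

If you get only droplets, track in their thin edges or switch to holey carbon. The beam can both drive particles and gel the liquid, so compare motion at two dose rates on fresh areas, and use a stuck particle to correct for drift.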